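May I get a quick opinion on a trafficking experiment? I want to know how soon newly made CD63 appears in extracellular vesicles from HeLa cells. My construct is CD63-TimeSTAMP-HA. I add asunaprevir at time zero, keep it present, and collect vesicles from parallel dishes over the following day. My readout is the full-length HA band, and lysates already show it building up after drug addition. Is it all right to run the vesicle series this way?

A hurried decision to omit asunaprevir would weaken the very band that marks your new CD63. Omitting it is right when you need free cargo inside vesicles, because fusion packaged under the drug stays uncut after washout. Your measurement requires the tag to remain attached, so carry on as planned. Maintain the drug, harvest each dish at its assigned time, and blot equal particle numbers for full-length HA beside the matching lysates. Subtract the signal from matched untreated dishes, since some fusion reaches vesicles intact even without inhibitor.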